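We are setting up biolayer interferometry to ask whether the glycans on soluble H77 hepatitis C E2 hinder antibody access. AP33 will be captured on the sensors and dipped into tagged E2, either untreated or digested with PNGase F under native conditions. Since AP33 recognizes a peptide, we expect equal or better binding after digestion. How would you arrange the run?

Test that expectation before collecting kinetics. On reducing Western blots, AP33 sees untreated and EndoH-treated soluble H77 E2 but gives nothing with the PNGase F product, despite being glycan-independent. It is unproven whether this carries over to a biosensor. The enzyme also changes glycosylated asparagines to aspartate, including Asn-417 beside the epitope, so your comparison involves more than removing bulk.

1. Prepare untreated, mock-digested and digested E2, plus enzyme alone.
2. Examine all four by Coomassie to see how far digestion went and whether E2 stayed in solution. The last sample matters because PNGase F and fully stripped E2 both run near 35 kDa.
3. Test matched concentrations on AP33 sensors and on anti-tag sensors, subtracting the appropriate buffer or enzyme-only reference.

If tag binding holds while AP33 binding falls, report reduced AP33 recognition after digestion. That result would not mean that E2 has vanished or that AP33 binds sugar. Run this pilot first, and proceed to full kinetics if both sensors respond to a well-digested sample.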